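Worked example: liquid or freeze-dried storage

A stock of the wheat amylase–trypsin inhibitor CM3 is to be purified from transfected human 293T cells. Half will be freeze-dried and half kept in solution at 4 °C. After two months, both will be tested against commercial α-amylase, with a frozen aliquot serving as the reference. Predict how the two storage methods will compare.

To conclude that both methods preserve CM3 as well as freezing would be to misread three inactive samples. Expect them to match, because even fresh 293T-derived CM3 inhibits neither commercial α-amylase nor trypsin. The reason is unknown, though missing partner subunits and an unsuitable enzyme source are possibilities.

Before dividing the stock, test a range of fresh CM3 concentrations in parallel with native wheat inhibitors, using the storage buffer and a mock purification as negative controls. Dose-dependent inhibition by CM3, with clean controls, would justify keeping amylase. Failure of both preparations calls the assay, enzyme or native material into question. Inhibition by the native material alone calls for circular dichroism, in which little helix points to misfolding.

If the spectrum is helical, try α-glucosidase first, since CM3 from this host does inhibit it. Include a known inhibitor, and test whether the readout responds to deterioration by damaging some CM3 intentionally. Begin the two-month comparison once fresh protein inhibits in a dose-dependent way and the damaged sample is measurably weaker.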